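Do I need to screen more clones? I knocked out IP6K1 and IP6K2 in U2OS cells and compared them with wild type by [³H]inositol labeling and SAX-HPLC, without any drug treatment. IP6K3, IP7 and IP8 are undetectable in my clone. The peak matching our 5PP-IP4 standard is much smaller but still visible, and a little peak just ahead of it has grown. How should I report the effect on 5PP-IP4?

Your two small peaks move in opposite directions, which fits complete IP6K loss. The earlier one is probably I(2,3,4,5,6)P5/I(1,2,4,5,6)P5. Confirm it with a standard and integrate it separately, or it will mask the decrease. With IP6K3, IP7 and IP8 absent, the leftover signal alone doesn't justify rescreening. Describe it as unidentified co-eluting material. Normalize the later peak to lipid counts and report 1 − (knockout/wild type) across at least three experiments. That estimates its IP6K-dependent share, assuming the leftover material is constant, and it can be the majority even in untreated cells.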